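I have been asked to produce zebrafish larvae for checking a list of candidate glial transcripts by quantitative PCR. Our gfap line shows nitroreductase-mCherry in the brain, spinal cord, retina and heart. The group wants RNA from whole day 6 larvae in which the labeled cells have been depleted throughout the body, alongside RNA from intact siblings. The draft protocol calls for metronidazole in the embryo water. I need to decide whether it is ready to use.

My first question is whether any labeled population has to survive. With a driver this broad, immersion causes trouble when someone wants to attribute a phenotype to the cardiac cells alone, since central glia are hit at the same time. Caudal vein injection is useful then, because it can reduce the cardiac population with little apparent effect on the retina.

This request is for depletion throughout the body. Losing glia in the brain and eye is part of the goal, and nobody will be assigning an effect to a single organ. A route that spared those cells would leave their RNA in my samples and weaken the comparison. The bath is therefore the right choice.

I will split each clutch between metronidazole and matched vehicle, and also treat some nontransgenic siblings to reveal transcript changes caused by the drug itself. Exposure will continue through day 5, since cardiac glia only appear around day 4. Before extracting RNA, I will image a sample from each dish to confirm that mCherry has fallen in every labeled tissue.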